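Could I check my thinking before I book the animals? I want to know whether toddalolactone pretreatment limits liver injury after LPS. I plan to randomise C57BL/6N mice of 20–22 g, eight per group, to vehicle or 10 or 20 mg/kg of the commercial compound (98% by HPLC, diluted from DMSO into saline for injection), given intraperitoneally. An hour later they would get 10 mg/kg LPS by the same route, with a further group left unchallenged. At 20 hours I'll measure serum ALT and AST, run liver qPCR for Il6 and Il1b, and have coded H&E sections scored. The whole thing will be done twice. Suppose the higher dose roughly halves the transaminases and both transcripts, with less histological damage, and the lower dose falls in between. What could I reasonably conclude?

Let's start with what each readout gives us. ALT and AST report cell leakage, the transcripts report hepatic inflammation, and the sections show tissue damage directly. AST can also come from muscle, but agreement with ALT and histology points us to the liver.

Could endotoxin in the compound make the mice tolerant and mimic protection? We are giving each mouse about 200 µg of LPS and at most about 0.4 mg of compound. HPLC purity doesn't measure endotoxin, but a purified small molecule would plausibly carry nanograms at most, a rough estimate that is negligible beside the challenge. Tolerance also generally takes many hours to develop, and we allow only one. Contamination is therefore a poor explanation for a halving of injury.

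Next we have DMSO, which can itself dampen inflammation and liver injury. To create our dose response, it would have to rise with the dose. With the same final concentration and volume in the vehicle and both treatment groups, its contribution is shared.

So if both runs give that pattern, we can reasonably conclude that toddalolactone pretreatment dose-dependently limits LPS-induced liver injury and hepatic Il6 and Il1b expression at 20 hours in these mice. We wouldn't yet know the molecular target, whether it acts in the liver or by reducing the systemic response, or whether it works when given after LPS. The design answers the question you are asking, so go ahead and book the animals.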